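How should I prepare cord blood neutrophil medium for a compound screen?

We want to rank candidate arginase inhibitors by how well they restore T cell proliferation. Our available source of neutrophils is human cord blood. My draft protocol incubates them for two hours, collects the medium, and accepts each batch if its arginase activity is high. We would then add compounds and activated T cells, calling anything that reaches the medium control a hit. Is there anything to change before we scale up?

Choose your conditioning time with a proliferation pilot, and budget for 48 to 72 hours. Neutrophils release a small T cell stimulant within minutes, long before arginase has depleted the medium. A two-hour batch could pass your enzyme check yet drive proliferation above control, making inactive compounds look like hits. High activity in an optimized assay does not mean arginine will run out in time to stop division.

The evidence for this schedule is narrow, and cord blood cells may differ, so establish it as follows.

1. Plate 0.25 to 5 million neutrophils/ml in medium with 150 µM arginine and dialyzed serum. Take supernatants after 30 minutes and after one, two and three days. The sparsest cultures may not suppress even on day three.
2. Run each with and without 1 mM nor-NOHA from the beginning. Add controls containing inhibitor alone and controls lacking arginine.
3. Assay arginine on collection and again when the T cell culture ends. A low final value alone proves little, because growing T cells use it up too.
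4. Activate T cells in each supernatant for 48 hours, then label with thymidine for 16 hours. Express counts relative to that donor's activated cells in unconditioned medium, and verify increases by dye dilution.
5. Treat the nor-NOHA arm as the available stimulation and its distance from the untreated arm as the arginase effect. Pick a time and density with clear suppression and a wide gap.
6. Confirm that 500 to 1,000 µM arginine reverses the suppression. Repeat with complete serum, since the unidentified stimulant might be replacing a nutrient lost in dialysis.

For the screen, add candidates at the start of conditioning, because blocking the enzyme afterward cannot restore lost arginine. Score them between the untreated and nor-NOHA arms. Full rescue may exceed the medium control severalfold, so merely reaching that control could represent weak inhibition.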